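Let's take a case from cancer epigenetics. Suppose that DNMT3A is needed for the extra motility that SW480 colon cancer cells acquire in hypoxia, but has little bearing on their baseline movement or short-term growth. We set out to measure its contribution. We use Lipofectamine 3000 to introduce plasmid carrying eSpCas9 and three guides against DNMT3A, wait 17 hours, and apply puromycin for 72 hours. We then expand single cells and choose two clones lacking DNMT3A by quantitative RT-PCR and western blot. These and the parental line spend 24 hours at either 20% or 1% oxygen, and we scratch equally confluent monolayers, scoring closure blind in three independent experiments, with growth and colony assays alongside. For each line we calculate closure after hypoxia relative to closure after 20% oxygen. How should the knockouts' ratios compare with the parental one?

I first wonder whether the editing, rather than loss of DNMT3A, could change the hypoxic response. Three guides offer more chances for off-target cuts, but eSpCas9 cuts such sites poorly, and a transient plasmid is mostly gone within a week or two. To mislead me, stray edits would have to alter hypoxia-induced motility specifically, and in both independent clones, which seems unlikely. Ordinary variation among SW480 clones is probably larger, but dividing each line by its own 20% oxygen closure removes much of the baseline difference. Agreement between the clones would be reassuring, and re-expressing DNMT3A would settle the attribution.

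Next I compare the timescales. Expanding a single cell to a million takes about twenty doublings, so residual DNMT3A and puromycin stress will be long gone. If the scratches close in room air, HIF-1α will disappear within minutes, but the downstream proteins and methylation changes last hours to days, comparable to the assay. Reoxygenation could therefore trim the parental advantage, especially late on, but is unlikely to erase it.

Then I ask whether closure could saturate or be dominated by growth. At roughly 5 to 10 μm per hour from each edge, cells cover 240 to 480 μm in a day, so a gap of about 700 μm should remain measurable at 24 hours. Division takes a day or more and will contribute somewhat, but DNMT3A has little effect on short-term growth here, and the parallel growth assays would expose a difference between lines.

I therefore expect the parental ratio to be above one and both knockout ratios to be lower, near one, with similar closure across lines at 20% oxygen. The knockouts could dip slightly below one if hypoxia slows proliferation. Provided I score before the wounds close, the gap between the ratios is a fair estimate of DNMT3A's contribution.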